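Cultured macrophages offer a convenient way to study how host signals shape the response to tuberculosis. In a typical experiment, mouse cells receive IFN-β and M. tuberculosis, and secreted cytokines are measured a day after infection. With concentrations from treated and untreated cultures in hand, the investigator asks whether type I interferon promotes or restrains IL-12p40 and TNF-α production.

Vary the interval before infection first. Add IFN-β at leads from 12 to 0 h, keep washing uniform, infect together, and express each result relative to infection alone. Expect both cytokines to fall with addition near infection and to rise with leads of 8–12 h. Because IL-10 increases under either schedule, it cannot predict the direction. This reversal rests on sparse evidence, so repeat the series for each dose, strain or cell type. Assess receptor deletion independently, since without IFN-γ it also reduces both cytokines.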